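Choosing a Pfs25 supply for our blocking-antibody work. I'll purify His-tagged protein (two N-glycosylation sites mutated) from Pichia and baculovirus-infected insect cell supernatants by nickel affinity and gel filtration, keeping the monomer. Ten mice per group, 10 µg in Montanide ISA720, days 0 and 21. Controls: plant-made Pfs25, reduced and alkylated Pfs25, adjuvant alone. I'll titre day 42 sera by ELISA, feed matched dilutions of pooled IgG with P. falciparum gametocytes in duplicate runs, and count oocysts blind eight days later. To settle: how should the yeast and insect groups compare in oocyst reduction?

Blocking antibodies recognise conformational epitopes on the four EGF-like domains of Pfs25, so potency depends mainly on correct disulfide pairing. Both Pichia and insect cells form disulfides during secretion, and keeping the monomer removes aggregates and disulfide-linked multimers.

Pichia can still add O-linked mannose after the N-glycosylation sites are mutated. Could that weaken the yeast product? It would have to disrupt the fold or cover the main blocking epitopes on most molecules. One or two sugars on a fraction of the protein are unlikely to do either, since eleven disulfides hold the structure, the unmodified molecules remain fully immunogenic, and the polyclonal response targets several surfaces.

I therefore expect the yeast and insect groups to give similarly strong oocyst reduction, probably near complete at the highest IgG concentration and declining together on dilution, roughly in line with ELISA titre. Reduced and alkylated protein should give little or no blocking relative to adjuvant alone. If the curves overlap within the variation between feeds, I'll choose the supply on yield and cost.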